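Dear Mira,

Crystal violet is meant to tell us how much biofilm has attached: we stain, dissolve the dye in ethanol and read the colour. But some films surrender less of their dye than others, and a real difference can stay behind on the glass. A comparison of recovered portions holds for the totals only when recovery is alike. That brings me to your proposal.

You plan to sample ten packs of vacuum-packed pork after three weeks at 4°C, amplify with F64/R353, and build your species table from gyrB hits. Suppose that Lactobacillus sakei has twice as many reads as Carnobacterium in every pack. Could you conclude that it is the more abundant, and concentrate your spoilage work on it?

Your gyrB hits are the ethanol extract. Still on the glass is parE, a paralogue that these primers amplify as well. You would recover about 70% of the L. sakei reads, but just 5–30% of those from Carnobacterium. Your twofold lead could thus conceal anything from a near tie to a sevenfold lead for Carnobacterium, and all ten packs would share the bias.

Please assign your reads against both genes before choosing. Sum gyrB and parE for each species, then divide by their combined total in the pack. Dye fractions need separate calibration before being added, but these counts can be added as they stand, with no halving, and this doesn't inflate the parE-rich species. The result is semiquantitative, so if the two finish close, settle their order by species-specific qPCR.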